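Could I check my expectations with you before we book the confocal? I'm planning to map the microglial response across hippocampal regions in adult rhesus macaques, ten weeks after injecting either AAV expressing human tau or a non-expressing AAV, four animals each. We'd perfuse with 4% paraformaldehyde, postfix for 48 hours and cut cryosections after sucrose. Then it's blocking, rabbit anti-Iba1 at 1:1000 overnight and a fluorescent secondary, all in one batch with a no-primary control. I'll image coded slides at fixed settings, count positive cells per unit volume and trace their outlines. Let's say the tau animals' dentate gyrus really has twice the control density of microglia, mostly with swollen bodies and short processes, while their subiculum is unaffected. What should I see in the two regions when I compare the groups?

My first thought is that Iba1 labels resting microglia as well as reactive ones, so staining alone cannot establish activation. That would matter if you were relying on brightness or treating every positive cell as activated. You are counting cells and tracing their shapes, however, so labelling the resting population is exactly what you need. Brighter, larger cells may be slightly easier to count, but ramified microglia normally stain clearly, and you would have to miss about half the control cells to manufacture a doubling.

I also wonder about the injection itself, since needle injury and capsid can provoke microglia. Your non-expressing AAV group shares both, and by ten weeks any remaining injury response should lie mostly near the tracks, which you can exclude consistently. The fixation and staining conditions are conventional for Iba1.

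I would expect the tau animals' dentate gyrus to show roughly twice as many Iba1-positive cells per unit volume, mostly with enlarged bodies and short, thick processes. Their outlines should be more compact and less branched than those of the small-bodied, finely ramified control cells. In the subiculum, both groups should show plenty of ramified Iba1-positive cells, with similar densities and shapes. That would support a regionally selective microglial response, and I would go ahead and book the confocal.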